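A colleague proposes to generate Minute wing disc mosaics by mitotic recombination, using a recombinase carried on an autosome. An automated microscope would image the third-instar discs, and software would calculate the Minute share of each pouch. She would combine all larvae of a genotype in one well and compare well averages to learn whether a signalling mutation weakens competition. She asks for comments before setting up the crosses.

Minute cells occupy a smaller share of the pouch in males, and this holds with mitotic recombination and autosomal FLP. Her well averages will therefore depend on how many females go into each well, however accurate the software is.

She should give each sex its own well, using about 15 larvae per sex per genotype from a single heat shock and drawing both sexes from the same vial. She can then compare male with female coverage and test the mutation within each sex. Every later batch needs its own same-sex controls.

The leading explanation for the gap is slower growth of Minute cells relative to their neighbours in males, with developmental timing and cell loss accumulated before fixation as less favoured candidates. The gap could be intrinsic or competitive, so she should call it lower coverage. She should also score the fraction of apoptotic Minute cells near clone borders, because death can drop without any gain in area.

I recommend proceeding with separate wells, and trying within-sex comparisons as the primary analysis.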